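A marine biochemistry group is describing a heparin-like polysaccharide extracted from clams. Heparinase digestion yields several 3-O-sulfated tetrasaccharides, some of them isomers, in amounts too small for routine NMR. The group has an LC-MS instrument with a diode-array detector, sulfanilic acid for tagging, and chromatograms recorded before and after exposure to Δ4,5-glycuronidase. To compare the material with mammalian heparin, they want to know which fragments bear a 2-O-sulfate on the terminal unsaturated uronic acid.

Begin with what produces each observation. Mass counts sulfates without locating them. Glycuronidase cleavage requires both a free terminal 2-OH and an otherwise acceptable substrate. Cleavage thus supports the first condition, whereas resistance says only that at least one condition failed. For 3-O-sulfated tetrasaccharides the second often fails, so resistance leaves the position unknown, even beside a fully digested standard.

A useful test must instead act on the sulfate itself, as Δ4,5 2-O-sulfatase does. Set aside untagged material, then dilute 100 µL of tagged digest three- to fivefold using 5 mM sodium phosphate, pH 7.0. Treat it at room temperature for 24 hours with 20 milliunits of sulfatase alone. An untreated aliquot supplies the baseline, and ideally a known 2-O-sulfated tetrasaccharide demonstrates activity.

Removing one sulfate subtracts 79.96 Da, so an ion of charge z moves down by 79.96/z once ion-pairing adducts are accounted for. Sulfate lost in the ion source gives the same difference, but after separation. A true product must therefore also have a different retention time. A peak that stays unchanged probably has a free 2-OH.

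Because the tag is retained, area lost by a parent at 265 nm should reappear in its product, which may already be a component of the digest. Matching these changes pairs the isomers, especially across fractions containing different proportions of them. Partial loss may reveal coelution. The product can still be a poor glycuronidase substrate, so its cleavage cannot be demanded as proof.

Independent evidence comes from the terminal double bond, whose maximum near 232 nm lies about 2 nm lower with a 2-O-sulfate. The tag also absorbs ultraviolet light, so use the reserved material, measuring sulfated and unsulfated references identically. Agreement with the sulfatase assigns the position, and disagreement leaves it tentative.

This reasoning reaches only the 2-position of unsaturated ends. Its support is limited to Flavobacterium enzymes, with tag effects unresolved, so an important new clam structure warrants a standard or enough material for NMR.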